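A cell biologist naturally assumes that two populations should be compared in identical cultures. Yet primary lung alveolar cells need supporting fibroblasts, and those same fibroblasts push stem-cell-derived alveolar cells away from their proper identity. Matching the cultures creates part of the difference that you then report. More broadly, conditions that are right for one contestant can make another look inherently worse.

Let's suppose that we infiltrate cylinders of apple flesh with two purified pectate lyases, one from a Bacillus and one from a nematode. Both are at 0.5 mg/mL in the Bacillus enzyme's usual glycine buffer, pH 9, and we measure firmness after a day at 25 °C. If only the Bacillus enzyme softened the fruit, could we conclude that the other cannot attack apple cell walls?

Notice whose conditions we borrowed. The Bacillus enzyme, like the primary cells, is at home, and its buffer, like the fibroblasts, is imposed on a stranger. We could conclude only that the nematode enzyme failed in that buffer. In leaves, an acid-preferring lyase can be nearly inert around neutrality and macerate rapidly in acid. We should suspect the same underestimate in apple, although we don't yet know this enzyme's preference.

To find out, profile both on polygalacturonate from pH 3.8 to 10. Dialyze each into its optimal buffer, confirm that it is still active, and infiltrate at equal protein and calcium. Apple brings its own acid, so check the tissue's pH afterwards. Test each enzyme in both its own buffer and the shared one, always beside cylinders given that buffer alone. Softening that appears only in its own buffer would overturn the negative verdict.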